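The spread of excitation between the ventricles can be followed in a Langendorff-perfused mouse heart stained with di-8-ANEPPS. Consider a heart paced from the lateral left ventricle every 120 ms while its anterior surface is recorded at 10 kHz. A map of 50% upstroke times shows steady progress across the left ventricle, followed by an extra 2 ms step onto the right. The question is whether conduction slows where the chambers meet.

A step of this size may be entirely optical. The 50% criterion assumes that each trace represents one wavefront, but the right free wall is thin enough that the septum probably contributes. When the two activate at different times, a slow second phase increases the total amplitude and moves the crossing about 2 ms later. The map can still look smooth and reproducible.

1. Confirm that the recording can resolve two phases. A fast dye at 10 kHz is suitable. Sampling at 250 Hz leaves only one or two points on the upstroke, and slow indicators such as ArcLight blur it.
2. Label each minimally filtered upstroke as a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Map the labels. This is the key check, because lateness that coincides with the third shape suggests artifact. Uniform upstrokes are timed accurately at 50%.
3. Retime both ventricles at the peak Savitzky–Golay derivative. Take the shortest window that gives a stable peak, and make sure that it sits on the initial fast phase.
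4. Plot the 50% time minus the derivative time, and recalculate the step and the regional velocities. Retiming roughly halves the error, so a surviving step near 1 ms may still be false.
5. To establish a true delay, record unipolar electrograms and mark their steepest downstrokes. At each electrode, calculate the error as the mean time of the surrounding optical sites minus the electrode time. Summarize by region and shape, since a whole-heart mean dilutes the bias. Uniform sites should give errors near zero.

If electrodes are unavailable, report both timings and do not ascribe a 1–2 ms lag at two-phase sites to conduction. The error sizes come from sparse evidence, and the septal source is unproven. They may vary with optics, wall thickness and activation sequence, so never subtract them as a correction.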